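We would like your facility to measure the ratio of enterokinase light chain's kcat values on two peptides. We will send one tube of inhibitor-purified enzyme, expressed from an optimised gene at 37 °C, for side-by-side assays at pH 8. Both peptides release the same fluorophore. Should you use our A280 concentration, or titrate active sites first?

Unequal detector response is the obvious concern, but your peptides yield the same fluorescent product.

A280 does lump useful material with useless, which can distort a comparison, much as counting stool water as retained can flatter one rehydration drink over another. That is probably why enterokinase batches made with different codons or temperatures can differ severalfold in apparent kcat despite inhibitor purification, and why mutants must be made under matched conditions.

To distort a ratio, though, the overcount must differ between its two sides. Both of yours come from one tube, so the concentration cancels. We'll use your A280 value, skip the titration, add equal enzyme to both series, and report the ratio of the fitted Vmax values.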